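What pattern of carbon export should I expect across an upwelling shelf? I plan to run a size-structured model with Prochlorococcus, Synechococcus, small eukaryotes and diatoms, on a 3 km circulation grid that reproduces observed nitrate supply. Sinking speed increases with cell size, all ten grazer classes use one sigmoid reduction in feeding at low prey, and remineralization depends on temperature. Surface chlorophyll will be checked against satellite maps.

Best answer: Most people would ask whether the grid delivers enough upwelled nutrient, but your match to nitrate supply covers that.

I would look at where a single rule protects organisms of very different competitive ability. Weak competitors often persist because consumers hold the strong ones down. Relax consumption at the same food level for everyone, and the strong ones probably gain most.

Your sigmoid is such a rule, and the strong competitors are the smallest cells, which take up scarce nutrients best. Their grazers ease off while they are still plentiful. Since small cells sink slowly in your model, expect a risk of too little direct sinking near shore, which you might misread as a shelf that recycles most of its production.

With one refuge for every grazer, Prochlorococcus can lead regional biomass and diatoms come last, with small cells dominating even the coast. Chlorophyll can look reasonable throughout. The only form so far shown to give coastal diatom dominance is a threshold that grows with the grazer, although the evidence is limited to one model and region.

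For each grazer, sum its preference-weighted prey to get F, and set T = 0.012·V^0.27 mmol C/m³, with grazer volume V in µm³. Drive ingestion with the excess, max(F − T, 0). Repeat with a coefficient of 0.025, keep a shared threshold as a control, and compare group biomass with coast-to-offshore observations before calculating export.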